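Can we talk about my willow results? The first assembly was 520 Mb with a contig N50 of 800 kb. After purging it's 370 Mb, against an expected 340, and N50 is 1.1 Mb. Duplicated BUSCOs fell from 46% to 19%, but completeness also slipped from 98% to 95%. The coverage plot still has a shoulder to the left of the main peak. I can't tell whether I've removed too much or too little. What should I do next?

You've probably removed slightly too much in some places while leaving a few haplotigs elsewhere, but you're close. Willows share an ancient whole-genome duplication with poplars, so duplicated BUSCOs in the teens can be entirely real. I'd focus on recovering the lost 3%, since pushing duplication lower risks deleting true paralogues.

I'd work through it in this order:

- Compare the BUSCO full tables from before and after purging, and find the lost genes in the removed sequence. Restore one copy of each region that has no counterpart in the retained assembly. If genes were cut at trimming boundaries, undo those trims.

- Remap the reads to the purged assembly and check depth over the remaining duplicates. Pairs at full depth with diverged flanks are real. Pairs at half depth that align closely through introns and intergenic sequence are probably haplotigs.

- See which contigs make up the shoulder. If it sits at half depth and those contigs have close partners, it could explain much of the extra 30 Mb. Half-depth sequence without a partner may be sex-linked or specific to one haplotype, so keep it. Screen anything with odd GC content for contamination.

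- If many regions are wrong, purge again from the original 520 Mb assembly. In purge_dups, set the middle cutoff in the valley between the two peaks, make the upper cutoff generous so that collapsed repeats survive, and use get_seqs -e to protect contig interiors.

Compare versions with Merqury if you have accurate reads. Good purging reduces k-mers present twice in the assembly without losing those from the homozygous peak. Losing about half the heterozygous ones is expected.

I'd stop at 97 to 98% completeness with mostly full-depth duplicates, even if the size stays near 370 Mb, as size estimates can easily be 10% out. If the shoulder persists or isn't at half depth, check ploidy with Smudgeplot or flow cytometry before removing more, because polyploid willows are common.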